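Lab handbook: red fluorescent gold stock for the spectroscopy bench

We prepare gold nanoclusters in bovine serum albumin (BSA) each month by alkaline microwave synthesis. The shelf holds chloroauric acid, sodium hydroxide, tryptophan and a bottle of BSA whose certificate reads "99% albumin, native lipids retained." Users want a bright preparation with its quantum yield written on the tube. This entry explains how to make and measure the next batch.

Albumin gives somewhat dimmer clusters when its bound fatty acids have been removed, and low purity costs more still. A defatted powder would be a reason to add palmitic acid. Our bottle is highly pure and retains its lipids, so use it as supplied.

1. Dissolve the BSA in water at 40 mg/mL and record the lot. Purity is the most important property of the powder, so any replacement should be at least 98% albumin.

2. Mix 1 mL of this solution with 1 mL of 10 mM chloroauric acid for 90 seconds, so that the gold associates with the protein.

3. Add 0.2 mL of 1 M NaOH and stir for 90 seconds. Alkali loosens the protein and enables it to reduce the gold.

4. Microwave the unsealed vessel at 150 W for 10 seconds to speed cluster formation, then rest it for 20 minutes. Add no supplement, because a benefit has not been established for albumin that still carries its own fatty acids.

5. Store the undialyzed solution at 4 °C and measure it on day four. Emission peaks around then, and a fixed age makes batches comparable.

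6. Dilute the sample and a tryptophan reference to absorbances below about 0.1 at 280 nm, which limits inner filter errors. Excite both at 280 nm with identical settings. For the sample, integrate only the band near 650 nm, because the protein also fluoresces.

7. Calculate QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r marks the reference. The ratios correct for differences in absorbed light and solvent. Expect a yield of several percent.

8. Label the tube with the yield and date, since about half the intensity will be gone in a month.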